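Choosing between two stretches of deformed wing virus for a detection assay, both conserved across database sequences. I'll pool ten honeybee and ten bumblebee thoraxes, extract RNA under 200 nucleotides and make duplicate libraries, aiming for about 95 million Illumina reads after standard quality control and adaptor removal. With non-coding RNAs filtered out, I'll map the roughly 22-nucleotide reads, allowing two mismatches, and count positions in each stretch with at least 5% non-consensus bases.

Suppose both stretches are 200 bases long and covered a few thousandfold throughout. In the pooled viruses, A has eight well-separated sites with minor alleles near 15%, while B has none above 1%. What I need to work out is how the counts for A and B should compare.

Let's follow a variant from the bee to our count. It starts in replicating viral RNA, which Dicer cuts into pieces of about 22 nucleotides. Our size selection leaves intact genomes behind but keeps those pieces, and filtering out host non-coding RNAs should spare them. Pooling weights each bee by its viral small RNA, so a heavily infected individual may dominate, but our 15% already describes the pool.

Could we lose a real variant during ligation or mapping? A base change can alter ligation efficiency, but several overlapping reads on both strands sample each site, which softens that bias. Because the sites are well separated, a read will usually carry just one variant, within our allowance of two mismatches, provided the reference is close to the pool's consensus. To fall from 15% to below 5%, an allele would have to be recovered more than three times less efficiently, which should be unusual.

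Could we gain a false variant during copying or sequencing? After quality control, errors run at roughly 0.1% per base, perhaps approaching 1% in poor contexts. At 3,000-fold coverage, that gives about 3 to 30 wrong calls, against a threshold of 150 and about 450 for a real site in A. Even added to B's 1% alleles, these errors fall well short.

We might also pick up untemplated bases added to the 3′ ends of small RNAs. These matter only where one heavily tailed read supplies much of a position's coverage. That could produce an occasional stray site, recognisable because the mismatch sits at read ends, but is unlikely to erase a difference of eight.

So we should count about eight variable positions in A and none, or almost none, in B, in both libraries. That difference reflects real variation in the pooled viruses and makes B the better assay target on conservation.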